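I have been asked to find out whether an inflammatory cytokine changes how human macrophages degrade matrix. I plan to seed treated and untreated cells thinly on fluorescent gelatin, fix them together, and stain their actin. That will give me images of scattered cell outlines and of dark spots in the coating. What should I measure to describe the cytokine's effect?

My instinct is to count holes under each macrophage, but that ignores most of the coverslip. In one mouse melanoma line, spots away from cells can change far more than spots beneath them. That isn't established for macrophages, so I need to look. Lumping every spot together would hide such a difference.

I'll match seeding and incubation time, and include a coverslip with no cells to estimate false spots. Subtracting the thresholded cell area from each field gives me the open area. Then I want three numbers: the percentage of cells with spots beneath them, underlying spots per degrading cell, and outside spots divided by open area.

If that last number differs with treatment, I can't simply call it secretion, because macrophages crawl and could leave footprints. I'd track live cells on the same gelatin, then run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Even released protease wouldn't prove what made the holes.

If outside spots don't exceed the blank, I'll use the under-cell counts. Otherwise I'll report both compartments.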